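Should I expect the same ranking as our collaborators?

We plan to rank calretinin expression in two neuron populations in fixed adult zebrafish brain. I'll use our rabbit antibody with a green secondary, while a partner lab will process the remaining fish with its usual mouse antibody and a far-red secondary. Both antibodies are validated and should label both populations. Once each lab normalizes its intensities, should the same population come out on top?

Best answer: It may, but labeling the same cells doesn't guarantee it. In fixed retina from parvalbumin reporter mice, rabbit and chicken parvalbumin stains identify the same ganglion cells, yet large cells can be faint with one and strong with the other. For zebrafish calretinin, treat that as a risk to test.

Normalization won't protect you. Dividing by an overall mean rescales every cell equally, so any bias toward one population remains. And if the labs disagree, you won't know why, because their antibodies, dyes and microscopes all differ.

Do this before dividing up the fish:

1. Take sections from animals with no fluorescent reporter, and apply both primaries together.
2. Detect rabbit in green and mouse in far-red. On an adjacent section, detect rabbit in far-red and mouse in green.
3. Set the acquisition so that even the brightest somata stay unsaturated.
4. Outline neurons using an unrelated marker, and use those outlines for both channels.
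5. Subtract each channel's background. Divide the mean for population A by the mean for population B, giving four ratios across the two sections.

If the stains give matching ratios in both arrangements, you have good support for an expression ranking, short of a bias common to both. If the green channel favors A whichever antibody it carries, look at detection. If the rabbit stain favors A in either color, look at the reagents. Run dilution series of both antibodies, and stain with each on its own to rule out competition.

For a conflict that remains, get evidence of another kind, such as an endogenous calretinin tag. Don't pool the conflicting values or pick whichever stain looks stronger.

Publish a joint expression ranking if it is confirmed. Otherwise, present each lab's labeling intensities separately, with its antibody and detection details.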